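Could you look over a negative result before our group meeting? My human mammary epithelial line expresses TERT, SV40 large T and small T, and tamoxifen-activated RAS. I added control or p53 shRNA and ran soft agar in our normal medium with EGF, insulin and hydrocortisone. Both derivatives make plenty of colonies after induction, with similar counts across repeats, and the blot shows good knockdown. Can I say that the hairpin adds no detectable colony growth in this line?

Yes, report that result and keep your current protocol. Similar counts can mislead when the controls have working p53, as in cells carrying only TERT, small T and RAS. There, a constant supply of EGF, insulin and hydrocortisone can let controls grow freely, and leaving those supplements out for the first three days can uncover a knockdown effect.

Your line also expresses large T, which binds and inactivates p53. Both derivatives therefore had disabled p53 signaling before you added a hairpin, and little further effect is what I would expect. Withdrawing supplements is unlikely to reveal a restraint that has already been removed.

For the meeting, plot colonies per cell seeded for each independent repeat and give the knockdown-to-control ratio with its confidence interval. Put the blot beside it. State that p53 knockdown produced no detectable increase in a large T background, and avoid extending that conclusion to mammary cells with functional p53. Asking whether p53 normally blocks transformation would be a separate project using a line without large T.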